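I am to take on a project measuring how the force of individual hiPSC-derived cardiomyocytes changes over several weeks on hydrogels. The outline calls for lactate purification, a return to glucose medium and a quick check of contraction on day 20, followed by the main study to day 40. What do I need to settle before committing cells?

My concern is that the quick check could pass and still mislead me. After going back to glucose, these cells can be larger and stronger at day 20 but weaken and drop out earlier than if they had stayed in lactate. Labs disagree on this, so I need an answer for our cells over our full duration.

I'll split one batch at every planned stiffness. Half gets glucose, and half gets glucose-free RPMI 1640 with glutamine, B27 and a starting 4 mM sodium DL-lactate. I'll track about 100 cells per condition at 1 Hz on days 20, 30 and 40.

Averages could hide losses, so I want counts next to geometric mean force and change from day 20. I'll log detached and silent cells separately and finish with a live/dead stain. If detachment dominates or both media fail, adhesion comes first.

I'll keep glucose unless lactate preserves force and retention better. If it does, and a second batch agrees, I'll remove the return to glucose from the outline.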